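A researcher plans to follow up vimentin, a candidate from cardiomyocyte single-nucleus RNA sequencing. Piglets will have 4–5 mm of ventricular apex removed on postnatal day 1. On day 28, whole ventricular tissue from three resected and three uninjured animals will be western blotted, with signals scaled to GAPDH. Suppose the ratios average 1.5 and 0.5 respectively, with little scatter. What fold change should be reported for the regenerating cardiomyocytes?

Dividing 1.5 by 0.5 gives a threefold increase, but we must ask which cells supplied the protein. The sequencing identified vimentin in cardiomyocyte nuclei, whereas the blot pools every cell in the ventricle. Vimentin is abundant in fibroblasts, endothelial cells and macrophages, and scarce in postnatal cardiomyocytes.

That matters here because resection recruits and activates these other cells. Even modest residual fibrosis or extra vasculature could raise tissue vimentin substantially with no change in cardiomyocytes. Conversely, a large rise in a few cardiomyocytes could be hidden by the background. Scaling to GAPDH adjusts for loading without separating cell types, and little scatter shows only that the tissue difference is consistent.

A cardiomyocyte measurement would require blotting purified cardiomyocytes, or quantifying vimentin by confocal imaging within troponin-positive cells whose boundaries are marked by a membrane stain.

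The researcher should report a threefold increase in vimentin relative to GAPDH in whole ventricular tissue at day 28. No fold change can be assigned to the regenerating cardiomyocytes from this blot.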